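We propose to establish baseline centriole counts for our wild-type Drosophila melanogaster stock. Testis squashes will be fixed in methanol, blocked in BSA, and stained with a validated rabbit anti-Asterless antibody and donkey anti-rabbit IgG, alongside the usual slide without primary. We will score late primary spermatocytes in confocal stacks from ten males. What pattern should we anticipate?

Review: Counting stained dots assumes that each reports the primary's target. Where a detecting reagent has an attraction of its own for the site, dots appear regardless of the antigen. The fly germline has such a case: most tested goat and donkey IgG secondaries label the centriolar region of mature sperm, which calls for IgY or nanobody detection there.

That binding depends on stage, though, and you will score only spermatocytes, whose centrioles are unlabeled by these secondaries where checked. Their large, round nuclei cannot be mistaken for the needles of any sperm on the slide.

Keep the donkey secondary and the control as written. Expect four centrioles per cell, in two V-shaped pairs, and no such figures when the primary is omitted.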